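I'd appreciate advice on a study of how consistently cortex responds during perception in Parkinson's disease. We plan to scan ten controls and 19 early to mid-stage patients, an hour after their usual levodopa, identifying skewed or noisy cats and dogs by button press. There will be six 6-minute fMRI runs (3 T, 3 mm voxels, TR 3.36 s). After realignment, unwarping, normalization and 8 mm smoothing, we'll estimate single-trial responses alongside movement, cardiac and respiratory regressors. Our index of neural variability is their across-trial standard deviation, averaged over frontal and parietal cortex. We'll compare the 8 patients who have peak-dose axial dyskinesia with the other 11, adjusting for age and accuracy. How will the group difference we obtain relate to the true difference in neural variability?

An hour after levodopa is near peak dose, so your eight patients with axial dyskinesia will probably move their heads more than the other eleven. Realignment and movement regressors leave spin-history effects and movement within each 3.36 s volume partly uncorrected. Those residuals can rival task responses, which are roughly 1% of signal or less. They scatter the single-trial estimates, directly raising your standard deviation, and neither regional averaging nor adjusting for age and accuracy removes that inflation. Compare framewise displacement and try motion-matched data, although the groups may barely overlap.

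Your dyskinetic-minus-other difference will probably be biased upward, and could be positive even if true neural variability is identical.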